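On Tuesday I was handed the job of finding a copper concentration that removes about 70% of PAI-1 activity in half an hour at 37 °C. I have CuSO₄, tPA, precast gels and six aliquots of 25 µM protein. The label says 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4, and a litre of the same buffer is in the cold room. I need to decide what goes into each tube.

Normally I would use the storage buffer throughout, but its stabilising salt also blunts copper inactivation. Even 1000 µM might not halve activity, whereas roughly 150 µM should at 100 mM ammonium sulfate.

So my aliquots stay cold in high salt until the last moment. Then I will dilute to 4 µM protein, 50 mM MOPS and 100 mM ammonium sulfate, titrate copper, and interpolate 30% remaining against an identically incubated copper-free tube. Recovery of sensitivity after dilution is not established, so I will run a high-salt series alongside to check.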